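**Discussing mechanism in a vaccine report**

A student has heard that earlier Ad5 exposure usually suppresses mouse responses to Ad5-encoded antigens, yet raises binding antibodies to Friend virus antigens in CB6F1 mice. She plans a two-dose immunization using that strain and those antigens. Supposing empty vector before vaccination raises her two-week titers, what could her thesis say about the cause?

She can attribute the rise to prior vector exposure if titers exceed those of mice given buffer before vaccination. She should state that its mechanism is unknown. It occurs with both conventional and capsid-display vaccines, and can accompany the loss of CD8 responses, so it does not show generally stronger immunity.

Because laboratories obtain different results, she should compare those two groups separately for antibodies, CD8 cells and protection. Where antibodies rise, an empty-vector comparator understates the prime's antibody benefit. She should report the rise as unexplained and measure total benefit against buffer-first mice.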